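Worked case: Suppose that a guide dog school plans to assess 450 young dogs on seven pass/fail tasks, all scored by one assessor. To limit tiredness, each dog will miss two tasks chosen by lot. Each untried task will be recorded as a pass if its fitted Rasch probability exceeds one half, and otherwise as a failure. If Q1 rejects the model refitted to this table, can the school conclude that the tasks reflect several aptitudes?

Begin by asking where the numbers under test come from. Some are measurements, while others are produced from those measurements by a cutoff. A cutoff treats a narrow favourite as a certainty, so its products jump from one outcome to the other where real outcomes would shift gradually. A test of fit cannot tell whether nature or the analyst introduced the jump.

In this table, two entries in every seven are made that way. A dog with a 55% chance of ignoring dropped food is always credited with doing so, and one with a 45% chance never is. Pass counts within score groups may then depart from expectation even if a single aptitude governs everything, and the school might needlessly split its assessment.

Rejection would thus not establish several aptitudes. In short questionnaires with comparable random gaps, supplying the likeliest answer can make a true Rasch model fail most of the time, and new parameter estimates do not remove the distortion. For seven canine tasks, this is a strong suspicion that needs checking. The school should simulate dogs with one aptitude, remove two results each, and count rejections with and without filling. It should base its conclusion on the attempted tasks, fitted by marginal maximum likelihood, and draw any imputed passes at their Rasch probabilities.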